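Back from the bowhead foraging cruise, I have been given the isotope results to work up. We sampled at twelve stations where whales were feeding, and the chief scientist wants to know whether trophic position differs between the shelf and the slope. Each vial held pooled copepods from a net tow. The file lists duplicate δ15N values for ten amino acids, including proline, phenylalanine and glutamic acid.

If these vials held whale skin, I would worry about weak enrichment of glutamic acid over phenylalanine, and I'd test proline against known diets, given its uneven performance between labs. But they hold copepods, and zooplankton are well served by the standard constants.

I'll therefore use TP = 1 + (Glu − Phe − 3.4)/7.6 as usual. After checking the duplicates and carrying through the errors, I'll compare shelf with slope, treating stations as replicates. Mostly herbivorous copepods should fall near 2, and omnivorous ones somewhat higher, which gives me an easy check.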